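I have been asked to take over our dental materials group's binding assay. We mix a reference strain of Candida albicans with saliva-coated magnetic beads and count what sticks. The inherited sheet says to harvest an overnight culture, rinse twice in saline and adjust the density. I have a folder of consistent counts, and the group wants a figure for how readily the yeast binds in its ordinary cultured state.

Binding through Als adhesins reflects the forces that cells have recently experienced. These proteins are thought to cluster into high-avidity patches when pulled, so our consistent counts could come from consistently activated cells. With Als5p displayed on baker's yeast, even one pelleting and soft resuspension can add roughly 70 percent. Candida is activated by vortexing, but I cannot assume that its response to pelleting is the same size. I need to check that myself.

Above all, I need cells that have never been centrifuged. I will grow them in synthetic medium buffered to pH 5.5 with 50 mM MES and run the assay in that medium. Slowing the spin or resting the cells afterward has not been shown to give a baseline.

My density sample will go into the waste after reading, and any dilution will be a gentle one with the same medium. After a minimal swirl, I will slowly transfer 1 mL to each tube and add about a tenth as many beads as cells. Every tube gets eight minutes at 170 rpm, because by around fifteen minutes the shaking itself would activate them.

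Next I will pull the beads onto the magnet, rinse them gently once, and leave them in 1 M NaOH for twenty minutes. With the beads removed, I can turn OD600 into cell number using a calibration for this strain. Cells stuck to other cells will count too.

From each of two cultures I will run three sets in triplicate, all in growth medium: untouched (U), spun and resuspended (S), and spun, resuspended and vortexed for one minute at 2,500 rpm (V). The group's figure is U. S/U tells me what pelleting adds, and V/U gives the total inducibility.

If anyone requires saline, I will first try the transfer with the culture's own medium and keep it only if it reproduces U.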